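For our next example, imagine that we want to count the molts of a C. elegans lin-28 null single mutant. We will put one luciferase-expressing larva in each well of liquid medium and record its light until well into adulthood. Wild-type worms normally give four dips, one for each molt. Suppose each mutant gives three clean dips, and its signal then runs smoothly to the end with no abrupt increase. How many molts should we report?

Recall when a dip count can mislead you: a steep rise stands where a dip should be. At the fourth molt of lin-28; lin-46 double mutants in liquid, that pattern accompanies failed shedding of the pharyngeal cuticle, so we examine heads before saying molting ended early. Now look at our example. The dips are clean, there is no unexplained rise, and the recording lasts long enough to reveal a late molt. The lin-28 null single mutant really does stop molting early. We count the dips as usual and report three molts.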